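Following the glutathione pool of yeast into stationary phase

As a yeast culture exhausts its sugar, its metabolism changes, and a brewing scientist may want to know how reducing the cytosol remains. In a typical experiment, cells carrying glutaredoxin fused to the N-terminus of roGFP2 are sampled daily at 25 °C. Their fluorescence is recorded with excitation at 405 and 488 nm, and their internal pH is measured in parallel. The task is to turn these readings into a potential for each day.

Use the midpoint potential of the complete fusion protein, and do not borrow that of free roGFP2. For GRX1-roGFP2, take about −290 mV at pH 7.0 if you cannot titrate. The familiar −280 mV would place every sample about 10 mV too far toward oxidation.

Borrowing seems safe because glutaredoxin is a catalyst, and catalysts leave equilibria alone. A covalently attached domain, however, makes a different protein, whose disulfide may have a different stability. Strain on the barrel is one unproven explanation. Evidence for the exact shift is thin, and another glutaredoxin, linker or orientation needs its own measurement.

Begin by confirming that the expected potential lies within about 30 mV of the sensor's midpoint. Then purify the free and fused proteins and incubate them in parallel for 2–3 hours in degassed DTT redox buffers at pH 7.0. At 25 °C, a buffer's potential is −323 + 12.85 ln([oxidized]/[reduced]) mV.

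Next, convert each background-corrected 405/488 ratio, R, to a degree of oxidation:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Here Rox and Rred are the ratios after full oxidation with H₂O₂ and full reduction with DTT, and k is the oxidized-to-reduced intensity ratio at 488 nm. Determine all three once for the purified protein and again in yeast.

Obtain the midpoint E°′ by fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)], expecting the fusion's curve to lie on the negative side. Finally, insert the cellular OxD and subtract 59.16 × (pH − 7) mV. Use each day's pH, since starving yeast can acidify considerably. A half-oxidized sensor at pH 6.8, for instance, corresponds to about −278 mV.

Beyond roughly 10–90% oxidation, confirm the estimate with a sensor of overlapping range and that sensor's own midpoint. Always quote the midpoint and pH. Day-to-day changes are immune to a midpoint error, whereas absolute values carry all of it.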